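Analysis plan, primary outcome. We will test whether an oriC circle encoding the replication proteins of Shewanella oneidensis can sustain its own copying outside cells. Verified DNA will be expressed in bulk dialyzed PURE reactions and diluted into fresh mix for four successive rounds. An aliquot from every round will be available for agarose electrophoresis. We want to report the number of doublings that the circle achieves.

Total DNA yield could mislead, since smaller byproducts can accumulate during bulk transfer, as they do with E. coli self-replicating circles after about two rounds. We will therefore run duplicate series with and without 8% (w/v) dextran 200,000, supplied on both sides of the membrane throughout, and compare every round on one gel. Doublings will be the sum of log2(full-length supercoiled output/input).

Smaller bands despite dextran will prompt a restart from verified DNA, with fewer rounds or compartments. If both conditions stay clean, dextran will be optional. If only the dextran lanes do, we will adopt it and report that series.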